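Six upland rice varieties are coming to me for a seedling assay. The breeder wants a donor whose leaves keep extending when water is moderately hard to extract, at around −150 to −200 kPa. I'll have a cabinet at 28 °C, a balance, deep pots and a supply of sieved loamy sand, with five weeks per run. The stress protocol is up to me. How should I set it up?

She's asking about one physical variable, and my easiest way to control it is through a bulk material with many. An indirect control like that usually moves several things at once. Whichever one the subjects differ on most can end up deciding the winner.

If I just let the pots dry, water will become harder to extract and the soil harder to penetrate. I could hand her a donor that tolerates resistance, and throw out the one she wanted.

Sieving and loose filling aren't enough, since loose loamy sand can still strengthen from about 0.3 to 1 MPa by −200 kPa. Wheat leaves and tillering are held back at 0.75 MPa even with abundant water. I don't know the threshold for these rice varieties, so the design has to test for the effect.

I'll run drying pots with moist controls, using calibrations that turn daily weights into both suction and penetrometer resistance. Beside them I'll stand sand columns in nutrient solution, with a water table at 30 cm depth. A 17 kg load on a 14 cm disc should give about 0.75 MPa, and a foam dummy 0.2. I'll express leaf length relative to each system's own control. If the rankings match, I'll tell her that the leading variety may owe its place to tolerating hard soil.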